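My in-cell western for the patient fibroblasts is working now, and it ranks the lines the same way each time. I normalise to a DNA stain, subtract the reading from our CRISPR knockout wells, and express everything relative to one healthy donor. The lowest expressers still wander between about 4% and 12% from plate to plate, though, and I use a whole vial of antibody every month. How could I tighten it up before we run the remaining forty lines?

That wander probably comes from background subtraction, since small errors in the knockout reading dominate at the low end. Use six to eight knockout wells and at least four wells per line on every plate, spread across the interior. Match cell densities, ideally with a fibroblast knockout, and divide each well by its DNA signal before subtracting.

Check the knockout's allele too. Start codon edits and early frameshifts can leave some protein, and subtracting it would make your lowest expressers read too low. If yours is one, compare it with a verified gene deletion, or subtract no-primary wells and report the knockout alongside.

Titrate the primary in twofold steps on donor and knockout cells, choosing the lowest concentration that preserves their separation. About 50 µl per well covers a 96-well plate overnight at 4°C, and half-area plates halve that.

Before starting the forty, reserve single antibody lots and freeze matched-passage aliquots of the donor and one low expresser to run on every plate. Average three independent runs, and report anything within ten standard deviations of the blank mean as below reliable quantification.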